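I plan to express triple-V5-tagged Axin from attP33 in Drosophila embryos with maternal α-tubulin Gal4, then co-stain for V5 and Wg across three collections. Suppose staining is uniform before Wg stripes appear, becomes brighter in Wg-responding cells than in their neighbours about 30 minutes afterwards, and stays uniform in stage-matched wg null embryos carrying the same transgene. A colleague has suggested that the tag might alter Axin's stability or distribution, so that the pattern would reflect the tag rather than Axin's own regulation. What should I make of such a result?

Epitope tagging works best on proteins that tolerate a small addition, behave normally at the expressed level, and remain accessible to antibody after fixation. Axin deserves a check on these points because it is a scarce, polymerising scaffold whose turnover is regulated.

The tag could indeed change its baseline stability. However, the same tagged protein is present in responding cells, their neighbours and the wg null embryos, so a constant effect would raise or lower staining everywhere. To create this pattern, the tag would have to confer a response to Wg that Axin otherwise lacks. That is implausible for a short epitope with no known connection to the pathway, whereas Axin itself is a direct target of receptor signalling. The uniform early and mutant staining also argues against patterned Gal4 activity or an insertion-site effect.

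Dose is a separate consideration, since enough extra Axin blocks Wg signalling. Substantial excess could alter the size or timing of the response, but would more readily blunt it than create it. Normal cuticles and Engrailed stripes would confirm that the line is within the tolerated range.

Finally, staining reports protein that is retained and accessible. Wg moves Axin between cytoplasmic complexes and the membrane, which could contribute to brightness. This limits how precisely intensity can be translated into abundance, but such a change would still be regulation of Axin by Wg.

The result should therefore be taken as good evidence that Wg acts on Axin within about 30 minutes, most simply by causing it to accumulate in responding cells. The tag is an unlikely explanation. Attributing the accumulation specifically to slower degradation would need a turnover measurement, but the Wg-dependent pattern stands as observed.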